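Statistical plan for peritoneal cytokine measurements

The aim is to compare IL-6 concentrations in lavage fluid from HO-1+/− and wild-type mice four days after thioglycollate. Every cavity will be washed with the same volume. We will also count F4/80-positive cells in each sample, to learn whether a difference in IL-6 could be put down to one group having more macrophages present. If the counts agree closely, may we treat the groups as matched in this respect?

Yes, the ordinary count will serve as the check on cell number. Agreement on day 4 is deceptive in this line when it is used to infer normal migration, because HO-1+/− macrophages accumulate to wild-type levels while moving less in transwells. Such an inference would call for comparing the four-hour response to LPS against PBS in both genotypes, plus a transwell on cells spared LPS.

Our comparison depends only on how many macrophages are present when the fluid is collected. The count supplies that figure directly, and it holds whatever the rates at which the cells came and went. An LPS injection would also alter both the cytokine levels and the cell numbers that we intend to measure.

We will report total F4/80-positive cells per mouse, with the genotype difference and its confidence interval. IL-6 will be compared with the mouse as the experimental unit. If the interval excludes a meaningful difference in cell number, we will describe the groups as having similar macrophage numbers and proceed with the cytokine analysis as designed.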